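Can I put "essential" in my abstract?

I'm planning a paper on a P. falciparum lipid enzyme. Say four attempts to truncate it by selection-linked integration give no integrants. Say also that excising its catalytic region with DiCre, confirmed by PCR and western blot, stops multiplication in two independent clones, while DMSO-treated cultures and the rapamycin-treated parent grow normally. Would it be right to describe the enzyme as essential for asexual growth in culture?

Yes, it would.

The word causes trouble when its only support is an inability to recover integrants. Dispensable genes can resist that kind of disruption many times over, and in a family with few essential members they can make up most of the failures. Your four attempts alone would leave the gene undetermined.

Your scenario, however, includes removing the catalytic region from living parasites, confirming its loss and seeing proliferation stop. That is the evidence an essentiality claim requires, and you would have it in independent clones. Whatever prevented integration in the earlier attempts, the conclusion would stand.

Write it up in the normal way:

1. Draw the modified locus, marking the loxP sites and catalytic region, so that readers can see what excision removes.
2. Describe the induction, including parasite stage, rapamycin concentration and exposure time. For stably expressed DiCre, the standard treatment is 100 nM for 3 hours on synchronous rings.
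3. Show the excision PCR and western blot for each clone. Together they establish that the growth measurements come from parasites that have lost the enzyme.
4. Plot parasitaemia across four cycles for both clones, each beside its DMSO control. Add the treated parent to show that the treatment itself does not stop growth.
5. Mention the truncation attempts in a sentence, as "no integrants were recovered", and rest the argument on the excision.
6. Give the strain, medium and gas mixture in the methods, so that the conditions of the claim are clear.

You would have no need for a fifth selection or a redesigned truncation plasmid. Go ahead and write "essential for asexual blood-stage proliferation in culture" in the abstract.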